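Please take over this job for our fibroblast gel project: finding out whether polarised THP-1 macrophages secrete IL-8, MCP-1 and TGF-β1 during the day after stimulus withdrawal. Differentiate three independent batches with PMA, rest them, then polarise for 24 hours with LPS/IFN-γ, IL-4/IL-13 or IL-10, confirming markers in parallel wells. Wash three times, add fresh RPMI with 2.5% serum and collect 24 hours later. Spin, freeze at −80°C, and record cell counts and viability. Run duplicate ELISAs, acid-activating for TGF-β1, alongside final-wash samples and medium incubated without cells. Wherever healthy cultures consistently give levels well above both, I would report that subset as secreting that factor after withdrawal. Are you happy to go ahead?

Finding these factors in the supernatant shows secretion only if other sources are accounted for. Serum is the obvious one, because it contains latent TGF-β1 that acid activation exposes and human ELISAs generally detect. Even 2.5% could contribute a few hundred picograms per millilitre, as a rough estimate. Your cell-free medium, incubated and assayed alongside the samples, measures that background. Acid activation gives total TGF-β1, which suits a claim about secretion without implying that the factor is active.

Carryover is another possibility, especially for IL-8 and MCP-1 after LPS/IFN-γ. Three washes should remove most soluble material, and the final-wash sample shows what remains. Some surface-bound chemokine could be released later, but it is unlikely to explain a large, consistent accumulation. Leakage from dying cells is addressed by your counts, viability measurements and restriction to healthy cultures.

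PMA can leave THP-1 cells producing IL-8 even after resting, and cell-associated LPS or continuing signalling may sustain output after washing. These would matter if you were claiming that polarisation caused the secretion, or that the phenotype was stable without any residual stimulation. You are asking only whether each prepared population releases these factors during the following day, so an unpolarised comparison is not required. The parallel marker wells support the subset labels at the point of withdrawal.

I am happy to go ahead as planned. Where healthy cultures from all three batches give levels well above both controls, I would be fairly confident in reporting that subset as secreting that factor during the 24 hours after withdrawal. The remaining risk of mistaking serum background, carryover or cell death for secretion seems small.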